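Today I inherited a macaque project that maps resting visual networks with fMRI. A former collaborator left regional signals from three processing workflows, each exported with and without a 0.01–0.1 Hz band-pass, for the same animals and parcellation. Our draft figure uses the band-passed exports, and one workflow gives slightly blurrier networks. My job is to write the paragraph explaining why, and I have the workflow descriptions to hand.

First I will subtract each workflow's two exports, animal by animal. If the largest absolute difference is zero, its band-pass option changed nothing, which no written description would reveal. Spectra computed with the correct repetition time will then tell me whether duplicates are both filtered or both unfiltered, since real filtering suppresses power beyond 0.1 Hz. After applying one filter to all the verified unfiltered exports, I will compare each animal's workflow gap in z = arctanh(r) with its original value. Only the surviving portion needs another explanation.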